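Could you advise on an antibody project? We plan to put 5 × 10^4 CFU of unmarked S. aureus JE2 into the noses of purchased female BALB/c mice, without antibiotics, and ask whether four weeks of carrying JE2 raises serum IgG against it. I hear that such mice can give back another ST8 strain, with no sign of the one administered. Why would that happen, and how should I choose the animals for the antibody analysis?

The likely reason is that they arrive with a resident S. aureus that keeps JE2 out, although facility or inoculum contamination is possible. Either way, culture and multilocus sequence typing would look reassuring, and you would credit the antibodies to the wrong strain.

Culture noses and feces from every shipment before dosing, and keep separately caged sham controls. Sequence the spa repeat region of any baseline or control isolates, verified stock, the inoculum and 14 random endpoint colonies per mouse. Compare genomes if types are shared or baselines are missing. Analyze as JE2 carriers only mice whose colonies match JE2, with that strain absent from baselines and controls.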